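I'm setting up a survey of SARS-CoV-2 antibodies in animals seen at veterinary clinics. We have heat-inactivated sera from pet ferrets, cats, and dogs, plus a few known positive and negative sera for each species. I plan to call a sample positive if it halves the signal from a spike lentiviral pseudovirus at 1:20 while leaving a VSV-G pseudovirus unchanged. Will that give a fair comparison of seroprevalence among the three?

Your rule could undercount positive ferrets. Their serum can reduce VSV-G infectivity nonspecifically, so an animal with real spike antibodies might fail your second condition. Heating does not reliably remove this activity, even combined with receptor-destroying enzyme, and concentrated serum is where it is most likely to show.

Make RdPro, an envelope adapted from the feline endogenous retrovirus RD114, your first candidate for ferrets. Both envelopes seem unaffected by mouse serum, but that tells you nothing about cats or dogs, so compare the two in every species.

Dilute your known positives and negatives from 1:20 onward, keeping the survey's cells, backbone, and serum preparation. For each virus, subtract background and express the reading as a percentage of its serum-free value. Choose, species by species, an envelope that sits near 100%, within serum-free variation, and does not drift with dilution. Write your positivity rule after that. If both envelopes drop, look for cell toxicity or a general inhibitor.

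The warning comes from just a few influenza-exposed ferrets, and pets may differ. Wherever VSV-G proves flat, you can keep it.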